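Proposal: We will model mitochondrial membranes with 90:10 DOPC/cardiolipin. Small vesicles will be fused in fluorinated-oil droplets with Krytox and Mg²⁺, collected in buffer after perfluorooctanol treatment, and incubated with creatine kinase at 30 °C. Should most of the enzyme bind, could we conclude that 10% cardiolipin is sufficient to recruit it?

Review: That percentage describes the material before a recovery step. Such steps favour some molecules, leaving the collected mixture unlike the original. When river water passes through a sorbent cartridge at natural pH, for example, most charged organic molecules run to waste with their bound metals.

Your emulsion may likewise sort lipids. If it favours cardiolipin, you would declare 10% sufficient while testing something richer. With DOPG mixtures, DOPC is retained about a third as well, probably escaping into the oil, and the DOPG fraction can more than double. Charge alone doesn't predict retention, so cardiolipin needs its own check.

Please measure both lipids before and after a pilot by LC-MS with internal standards. Divide the target fractions by their relative retentions, rescale to 100%, and confirm that the revised product contains 10% before adding enzyme.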